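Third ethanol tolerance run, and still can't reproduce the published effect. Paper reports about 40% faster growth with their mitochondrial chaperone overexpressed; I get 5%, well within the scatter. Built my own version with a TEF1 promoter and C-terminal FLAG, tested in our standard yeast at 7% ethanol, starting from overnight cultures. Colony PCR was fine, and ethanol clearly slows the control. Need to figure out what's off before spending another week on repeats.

My best bet is that your construct isn't equivalent to theirs, so pause the repeats. Colony PCR only shows that the DNA is there.

- The FLAG tag could impair the chaperone, or TEF1 could give the wrong dose, with too much burdening mitochondrial import. Sequence the construct and blot for FLAG with and without ethanol. No band suggests an expression problem, while an extra, larger band suggests unprocessed precursor. A clean band won't prove function, so you still need an untagged version with their promoter.
- Your strain may respond differently, since ethanol tolerance depends heavily on background. Request their strain and plasmid today.
- Overnight cells are already stress tolerant and have variable lags, which could mask a benefit. Give them two or three doublings in fresh medium first.
- Your conditions may differ. Match their medium, temperature and growth measure, and seal cultures against evaporation.

The deciding experiment is their plasmid, yours and empty vector in both strains, with three transformants each at 0, 6, 8 and 10% ethanol, plus their dose. If the benefit follows the plasmid, rebuild yours, and if it follows the strain, switch background. In that case, check whether theirs is defective in the respiratory regulator Hap1 (like BY4741) and yours proficient (like W303). Working Hap1 can hide copper resistance from extra mitochondrial ferredoxin. Ethanol may differ, but restoring HAP1 in their strain would test it. If their own combination fails, send the authors your curves and stop building on the effect.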